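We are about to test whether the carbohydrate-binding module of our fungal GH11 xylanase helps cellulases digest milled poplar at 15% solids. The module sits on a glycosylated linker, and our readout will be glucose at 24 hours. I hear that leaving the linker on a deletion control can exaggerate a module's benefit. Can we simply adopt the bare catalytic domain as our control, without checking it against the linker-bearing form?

No, compare them first. A retained linker does raise one fungal GH10 xylanase's required dose about fourfold on milled straw at low solids and conversion. However, reports from different groups conflict, and your enzyme on thick poplar slurry may or may not suffer likewise. Trimming to the bare domain can also cost stability.

Express both truncations and the full enzyme in one host. Run a small replicated titration on poplar at 15% solids, well below every melting temperature, and compare molar doses giving equal glucose. Drop one truncation only if the two agree within error.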